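When you infer secondary bile acid production from stool metagenomes of disturbed gut communities, agreement among bai genes can mislead. In children with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH are detected in nearly all stools, including those with almost no secondary bile acids. Relying on detection of baiCD, any bai gene or a majority of the genes would then call non-producers positive. In these children, baiE, baiG and baiI are detected only in stools rich in secondary bile acids.

One possible explanation is that the five widespread genes attract reads from related enzymes in bacteria lacking the pathway. Alternatively, true carriers may be too scarce or inhibited to make much product, with their other genes missed by the search. Either way, detecting all five does not establish production.

Inspect each gene separately, and compare detection with measured fecal bile acids in a subset that includes non-producers. If the five genes appear regardless of production, the first thing to try is basing the call on baiE. Treat baiG and baiI as support whose absence does not exclude production, because gene sets differ among carriers. Eubacterium sp. c-25 makes deoxycholic acid without a baiG ortholog, and the uncultured Oscillospiraceae clade that can supply most gut baiE has a divergent BaiG and no baiI in its known operon.

Narrow references make negatives unreliable because many true carriers have divergent Bai proteins. Use an 80% identity cutoff only with diverse references, including Clostridium scindens, uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and c-25. Do not simply loosen thresholds, which can admit baiE-like genes from outside complete operons.

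To check baiE-negative samples, search their reads assigned to the five genes against a broad protein database that includes these references. Best matches to other enzymes in non-carriers point to cross-matching, while close matches to true carriers at low coverage suggest that baiE was missed through insufficient depth.

Don't assume that the pattern carries over to adults, other disturbed communities, PCR assays, or stricter or assembly-based searches. In assemblies, a baiCD or baiH hit counts as a pathway gene when it lies in a cluster with baiE and the other required genes. A baiCD assay or summed score is also fine once validated against bile acids in the same population and pipeline, including non-producers.

Otherwise, do not call production from the five genes alone. Search with diverse references, start with baiE as the deciding marker, and confirm that it tracks bile acids in your samples.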